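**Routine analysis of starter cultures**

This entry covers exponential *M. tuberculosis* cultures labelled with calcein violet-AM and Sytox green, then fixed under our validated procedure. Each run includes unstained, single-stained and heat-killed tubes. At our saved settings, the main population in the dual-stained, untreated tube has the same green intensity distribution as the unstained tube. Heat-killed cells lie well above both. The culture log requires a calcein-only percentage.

The usual approach is to set quadrants on unstained cells, which undercounts live cells when Sytox background lifts them over the green threshold. Here the stained live population and unstained cells coincide in green, so ordinary quadrants are appropriate.

1. Check the single-stained tubes and compensate if necessary, because spillover can move events between quadrants.
2. Set both lines just beyond the unstained population, leaving over 95% of it double-negative. This accounts for autofluorescence.
3. Apply the lines to the stained, heat-killed tube to confirm that damaged cells register as Sytox-positive.
4. Apply them unchanged to the starter culture. Its live cluster already fits below the green line, so a custom polygon would add nothing.
5. Log all four percentages as measured, because dye loading and fixation need no correction. About 90–95% calcein-only is a reasonable expectation, although it rests on one strain and should be compared with our own records.
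6. Record the culture's age, because older cultures accumulate double-positive cells even with correct gates.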